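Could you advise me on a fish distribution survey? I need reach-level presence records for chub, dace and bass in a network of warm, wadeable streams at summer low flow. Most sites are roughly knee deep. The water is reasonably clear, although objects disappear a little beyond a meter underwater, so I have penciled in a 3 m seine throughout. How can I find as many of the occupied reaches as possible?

Presence records arise when fish are there and your method reveals them, and a small seine often misses these mobile swimmers. Plan to snorkel, which commonly yields double or triple the detections. Your limited visibility does not reverse that choice, because cloudiness handicaps netting as well, and knee-deep water benefits only the observer. Confirm that horizontal visibility exceeds 1 m, then search 100 to 200 m in good daylight, working upstream at about 2 m per minute. Go at least twice. Keep capture methods for murkier or very shallow sites and fish needing identification in hand.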